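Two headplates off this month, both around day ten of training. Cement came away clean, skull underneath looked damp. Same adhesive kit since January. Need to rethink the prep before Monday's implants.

My best bet is that the cement never bonded properly, because a clean release points to moisture or periosteum left on the skull. Fluid then creeps underneath, and training loads finish the job. The dampness could have come after loosening, so I'll check the kit too.

For Monday:

1. I'll clear the periosteum over the whole footprint, scrape to bare bone and lightly crosshatch it, exposing as much bonding area as I can.
2. I'll stop all oozing, especially at the sutures, and seal the skin edges with Vetbond, keeping it off the bonding surface.
3. After rinsing and air drying, I'll watch the skull for a minute or two. Any patch that turns shiny needs more work.
4. I'll etch or prime as the kit specifies. For Metabond, that means up to about 30 seconds of etchant, a thorough rinse, drying again and mixing in a chilled dish.
5. The first coat goes on runny and covers all exposed bone, with none resting on skin or muscle. The plate then stays undisturbed for the full cure, about ten minutes.
6. I'll allow a week of recovery and build up head fixation gradually.

The kit is my second suspect, having been open since January. Before Monday I'll check its dates and storage and cure a test blob. A slow or rubbery set means replacing it, starting with the catalyst. A hard set doesn't prove adhesion, so I'll also bond spare plates to a cadaver skull with old and borrowed fresh adhesive, then pry them off. If in doubt, I'll use fresh.

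Third is the rig, since both failed at the same stage. I'll check whether the clamps twist a spare plate as they tighten, and whether sessions get longer around day ten.

Today I'll inspect the remaining mice for movement, wet margins or discharge. Any with those signs come off head fixation and go to the vet, since infection also loosens implants.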